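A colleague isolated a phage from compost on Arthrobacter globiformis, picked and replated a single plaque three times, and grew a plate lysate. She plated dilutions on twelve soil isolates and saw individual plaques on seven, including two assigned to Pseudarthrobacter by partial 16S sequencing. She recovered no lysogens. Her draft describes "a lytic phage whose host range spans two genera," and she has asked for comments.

The seven hosts belong to the lysate for now. Even three rounds of plaque picking can carry two unrelated phages along together, and such a stock plaques wherever either member can. Individual plaques show that something replicated without identifying it. A lytic companion could also hide a temperate phage's lysogeny. How often mixtures persist is not well established, so she should check her own tube.

The most valuable step is to sequence the lysate she assayed, assemble the reads de novo, and inspect every well-covered contig. Keeping only the best contig could discard a second genome. She should examine reads across suspicious regions to exclude misassembly, and look for mixed bases, since close relatives can collapse into one sequence.

Next, she should measure capsids and tails on many intact particles by electron microscopy, looking for separate size groups before averaging. She must measure whole tails, because contracted sheaths can make one phage resemble two.

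If two genomes and two particle types appear, she should locate each tape measure gene, whose length roughly tracks tail length. The likely pairing gives tail A / tail B ≈ gene A / gene B. This match is provisional and requires tails that differ by clearly more than the measurement scatter.

She should then test plaques from all seven hosts by genome-specific PCR, with uninfected lawn as a control. If the stock is mixed, she can try separating its members on different hosts, then verify and retest each. The hosts need firmer identification too, since partial 16S sequences can match several genera.

One genome, one particle type and matching plaques would support a single phage, although a rare contaminant could escape detection. Until then, the draft should say that the plaque-purified lysate formed plaques on seven isolates and that its purity was not independently confirmed.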